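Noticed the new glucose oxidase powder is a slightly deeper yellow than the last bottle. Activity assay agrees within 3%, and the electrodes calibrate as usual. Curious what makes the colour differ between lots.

The yellow comes from FAD, the flavin cofactor bound to each of the enzyme's two subunits, and a deeper shade usually just means a little more of it per gram of powder, or a different powder texture. With activity within 3% and normal calibrations, your new lot is fine to use.

The usual reasons for a difference are these:

1. The formulation varies. Lots contain different amounts of white buffer salts or stabilisers, which dilute the colour. Not all flavin-containing enzyme is active, so colour need not track activity.
2. The powder dried differently. Fine, fluffy material scatters more light and looks paler than dense or slightly moister granules. Given your matching activities, this is my best guess.
3. Trace pigments carry over from the fungal culture, or residual catalase adds a brownish tint from its haem.

If you're curious, dissolve both lots at about 5 mg/mL in glucose-free buffer, since glucose reduces the flavin and bleaches it, and scan from 300 to 600 nm. Matching spectra point to texture, stronger bands near 380 and 450 nm mean more flavin, and a shoulder near 405 nm suggests haem.

Otherwise, just note the lot number and let the bottle reach room temperature before opening it, to keep condensation out.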